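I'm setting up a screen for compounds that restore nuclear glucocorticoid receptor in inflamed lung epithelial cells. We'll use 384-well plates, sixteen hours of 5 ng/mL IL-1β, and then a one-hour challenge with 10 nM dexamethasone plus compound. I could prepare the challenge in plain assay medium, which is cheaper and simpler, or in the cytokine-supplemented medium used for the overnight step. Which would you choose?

Your options differ in whether the thing that creates the defect is still there while you try to correct it. An induced state cannot be assumed to sustain itself, however long it took to induce. If it needs continuing input, the untreated controls recover unaided, and a rescue assay has nothing left to rescue.

With plain medium, your inflamed wells would lose their IL-1β just as the compounds arrive. Expect them to look much like uninflamed wells. Useful compounds would be missed, and any hits might simply raise nuclear receptor regardless of inflammation.

Choose the supplemented medium. In these cells, the drop of about 30% in nuclear receptor requires both overnight IL-1β and its presence during the steroid hour. Pretreatment followed by washout gives no clear deficit, and neither does cytokine added only with the steroid. Nobody yet knows why. Hold IL-1β at 5 ng/mL through both phases, allowing for dilution by the compound. Before committing the library, run a plate with cytokine before, during, both and neither, all with identical medium changes. Look for the continuous arm near 70% of steroid alone, and use that gap to judge whether the assay is precise enough to screen.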